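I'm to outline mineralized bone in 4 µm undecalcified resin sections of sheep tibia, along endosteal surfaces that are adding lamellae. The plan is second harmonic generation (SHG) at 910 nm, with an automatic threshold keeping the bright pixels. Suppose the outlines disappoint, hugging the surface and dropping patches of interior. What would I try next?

Any threshold I choose assumes that more signal means more mature material. But when a signal also depends on molecular order and surroundings, a sparse region can beat a dense one.

Here that is known to happen, though the evidence is thin. Deep osteoid has few fibrils, yet its molecules appear ordered enough for SHG, and mineral may dim the bone beside it. Raising my threshold would favor osteoid. Lowering it would include both tissues and put the front roughly 8 µm too far out.

So I should expect the brightest band to be unmineralized, and get my outline from mineral itself. I'll image the section unstained, setting the gain on that band, then take a backscattered electron image of the very same section, since even the next one differs too much. I'll register on osteocyte lacunae, because the osteoid's outer edge can vanish in backscatter. The bordering band with SHG but little mineral gets provisionally labeled deep osteoid and left outside my outline.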